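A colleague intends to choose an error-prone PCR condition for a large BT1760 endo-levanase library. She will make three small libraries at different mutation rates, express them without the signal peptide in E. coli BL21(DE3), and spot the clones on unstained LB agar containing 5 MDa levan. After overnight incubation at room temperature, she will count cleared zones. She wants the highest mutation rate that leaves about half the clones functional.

Most of us would begin as she does, dividing the number of clear halos by the number of spots. Here that can badly underestimate the functional fraction, because this strain can form a broad turbid halo when its enzyme is highly active. Even gentle mutagenesis could then look destructive, and she would build a library with fewer mutations than she wants.

The main correction is to accept both turbid and clear zones as candidates. Each plate should also carry the parent clone and an empty-vector control.

She should confirm the candidates by thin-layer chromatography, using plugs from the zone, its margin, remote agar and the control. After melting them at 100°C, she can run 0.5 µL of each on silica alongside levan, fructose, sucrose, 1-kestose and nystose. A clone counts when it gives an oligosaccharide ladder that the remote and empty-vector plugs do not.

For each library, the estimate becomes:

Functional fraction = (confirmed clones with turbidity only + confirmed clones with any clearing) / clones spotted.

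She should scale up the highest mutation rate that keeps this fraction near one half.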